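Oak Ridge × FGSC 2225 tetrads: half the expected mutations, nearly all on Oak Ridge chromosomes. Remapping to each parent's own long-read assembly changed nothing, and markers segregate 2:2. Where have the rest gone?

Most likely they were never made. FGSC 2225 (Mauriceville) is a natural rid mutant and does very little RIP, the source of most mutations in a Neurospora cross. RIP acts in each parental nucleus before fusion, and the Oak Ridge partner doesn't rescue it. If your expectation comes from Oak Ridge × Oak Ridge, that gives both half the total and the bias. Your remapping and segregation argue against reference bias and chromosome loss.

Report each parent separately, dividing its 2:2 mutations (counted once per ascus and corrected for missed calls) by the number of asci. Averaging the two would halve the proficient rate.

I'd still check three causes, in this order:

- Weak RIP in 2225 is much the likeliest. Compare rid and dim-2 between your assemblies. The defect may be partial and other loci may contribute, so complement with Oak Ridge rid if you need to establish the cause.
- It may also have little left to mutate, since a few young repeats can dominate the count. Align each assembly to itself (over 65% identity across at least 100 bp) and recalculate your expectation per eligible base, allowing for remaining CpA sites.
- Your filters may discard its repeats, since near-identical copies map ambiguously even to the right assembly. Compare callable repeat sequence between parents, and call again with multimapping reads retained if it differs.

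Start with the data you have. Separate the C-to-T and G-to-A changes in repeats from everything else, and calculate each parent's rate per callable, eligible site. Similar rates would mean 2225 simply offers fewer targets, whereas long, well-covered, near-identical repeats left untouched point to weak RIP. Check too that the Oak Ridge count per tetrad is about what one parent should supply.

If you need direct proof, put the same tandem-repeat reporter at csr-1 in both backgrounds, using mat A Oak Ridge to match 2225, and cross each to one mat a tester. Score about 100 carriers each and sequence a dozen. Collect early and late spores on matched days, because RIP rises with the age of the cross.

If Oak Ridge rid doesn't restore RIP, test reporter-bearing progeny with unmutated repeats for RIP activity and map the trait.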